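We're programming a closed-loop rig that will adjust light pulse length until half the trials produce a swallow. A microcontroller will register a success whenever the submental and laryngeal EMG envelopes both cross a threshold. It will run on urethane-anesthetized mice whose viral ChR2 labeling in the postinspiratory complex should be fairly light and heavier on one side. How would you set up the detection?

The light, lopsided labeling is what matters here. Such mice can give a laryngeal-first burst in both channels that lengthens with the pulse. Your thresholds would accept it, so the loop could settle on a setting that evokes few swallows.

Have the controller store burst duration and calculate laryngeal minus submental peak time. Before closing the loop, sweep pulses from 40 to 200 ms. Register successes only for responses with positive lag and a duration that holds steady. Send negative-lag responses that scale with the pulse to a separate log, and report them as ambiguous.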